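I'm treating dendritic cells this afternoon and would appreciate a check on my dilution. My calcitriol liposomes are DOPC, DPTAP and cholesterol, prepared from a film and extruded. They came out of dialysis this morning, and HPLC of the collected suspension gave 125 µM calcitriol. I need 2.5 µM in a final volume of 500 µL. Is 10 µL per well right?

Yes, it is. Doses go badly wrong when they are calculated from the drug put into DSPC and cholesterol liposomes, which hold on to only about 2%, whatever their charge. You used DOPC, which holds roughly 60%, and your concentration was measured after dialysis, so it already accounts for processing losses. Use the ordinary dilution: 2.5 × 500 / 125 = 10 µL. Add that to 490 µL of culture with no further correction, and give the control wells the same amount of lipid as empty liposomes.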